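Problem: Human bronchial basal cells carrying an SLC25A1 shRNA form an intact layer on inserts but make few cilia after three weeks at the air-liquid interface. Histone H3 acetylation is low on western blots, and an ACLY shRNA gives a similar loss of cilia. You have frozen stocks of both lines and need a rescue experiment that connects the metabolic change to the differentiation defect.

The usual fix is ACSS2 overexpression plus acetate, but in these cells it is likely to reduce ciliation further, even though ACSS2 raises total acetyl-CoA. ACSS2 and ACLY probably feed functionally different pools. That explanation is unproven, and the overexpression itself may do harm.

Restore citrate in the SLC25A1 line instead. Basal cells barely express the uptake transporter SLC13A5, so introduce it, culture with and without added citrate, and confirm that intracellular citrate rises. Expect partial recovery with both and none with transporter alone. In parallel, compare shRNA-resistant wild-type SLC25A1 with transport-dead R282H at similar protein levels. Recovery with only the wild type implicates transport.

Assess FOXJ1 promoter accessibility and H3K27 acetylation around day 2 after airlift. At three weeks, measure ciliated area and FOXJ1 mRNA, and count goblet cells to detect a general block.

If you also test ACSS2, check the medium's existing acetate, then vary enzyme and acetate independently in control and knockdown cells. Failure of that arm does not exclude an acetyl-CoA mechanism.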